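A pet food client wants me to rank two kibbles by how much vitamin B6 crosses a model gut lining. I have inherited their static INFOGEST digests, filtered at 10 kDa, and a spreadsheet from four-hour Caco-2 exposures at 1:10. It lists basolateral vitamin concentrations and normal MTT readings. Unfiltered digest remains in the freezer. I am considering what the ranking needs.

These concentrations come from vitamin passing both through and between cells. Digest filtered at 10 kDa can loosen the barrier while MTT stays normal, so I cannot trust the ranking yet. I will reprocess the frozen digest through 3 kDa, generally safe at 1:10, and reserve 1:5 for kibbles that pass testing. Results elsewhere are inconsistent, so I will check the fraction of starting electrical resistance each insert retains. That fraction and viability must both reach 80% of the medium-only controls. Any kibble that misses gets diluted further.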